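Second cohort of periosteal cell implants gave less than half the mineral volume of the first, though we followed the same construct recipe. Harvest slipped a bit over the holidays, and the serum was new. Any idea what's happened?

My first suspect is the serum, since lots differ considerably in how well they preserve bone-forming capacity during expansion. These are the possibilities in order:

- The new lot may have changed the cells. Culture one frozen stock in old, new and a third serum, comparing growth, alkaline phosphatase at day 7 and alizarin red at day 21. Reserve the best lot and confirm it in a few implants.
- The cells may have differed in donor, passage or confluence. If it was the cell harvest that slipped, overgrowth becomes a leading suspect. Return to an early vial and lift at about 80% confluence.
- If explant collection slipped, remodelling could have reduced the mineral, although a week or two would rarely halve established bone and extra time often adds more. The delay matters more if yours are hydrogels mineralized in culture and implanted subcutaneously without BMP-2, since that mineral can resorb between about weeks 3 and 5. Timing varies, so in that case scan a few weekly, and collect by week 3 or add BMP-2 at implantation. Fix the endpoint in advance next time.
- The measurement may have shifted. Rescan samples from both cohorts together with one threshold, and check whether any sat in unbuffered formalin over the break.

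Do the rescan and check the culture records first, then compare H&E and TRAP sections. Fibrous tissue with little bone points to the cells or serum if the first cohort made true bone, whereas thin bone with marrow and many osteoclasts suggests remodelling.

If the old serum is gone, screen three new lots using first-cohort cells, and include those cells as a reference in the next implantation.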